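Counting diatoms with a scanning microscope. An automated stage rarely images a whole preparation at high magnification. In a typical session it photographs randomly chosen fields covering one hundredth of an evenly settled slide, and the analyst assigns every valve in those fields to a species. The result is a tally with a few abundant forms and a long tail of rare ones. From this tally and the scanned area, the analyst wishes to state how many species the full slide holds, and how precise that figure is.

A hasty error bar would be three to five times too narrow. Fisher's variance levels off at α ln 2, however little was scanned, so recompute from the tally.

Given s species, n valves and scanned fraction f, check the logseries fit and solve s = α ln(1 + n/α). Put N = n/f, S = α ln(1 + N/α), U = S − s, x = n/(n + α) and X = N/(N + α). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The terms represent unseen species and parameter uncertainty. Quote S ± 1.96√Var(S), valid only if the logseries holds across the slide.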